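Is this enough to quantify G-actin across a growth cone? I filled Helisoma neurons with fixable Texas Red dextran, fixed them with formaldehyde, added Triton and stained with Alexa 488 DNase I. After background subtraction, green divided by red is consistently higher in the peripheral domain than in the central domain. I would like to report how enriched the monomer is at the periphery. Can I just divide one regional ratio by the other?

Report that number together with each region's non-extractable signal, because DNase I also sticks to pointed ends and mitochondria. Treat living sister neurons with 1% Triton for 3–5 minutes in osmotically matched stabilizing buffer containing phalloidin and taxol. Wash, fix, stain and image as before. Region by region, calculate extracted/unextracted mean green intensity, ignoring red, which washes away. You might expect the filament-rich edge to retain most, but the organelle-rich center probably will, making your enrichment an underestimate. That expectation rests on little evidence, so let your own fractions decide.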